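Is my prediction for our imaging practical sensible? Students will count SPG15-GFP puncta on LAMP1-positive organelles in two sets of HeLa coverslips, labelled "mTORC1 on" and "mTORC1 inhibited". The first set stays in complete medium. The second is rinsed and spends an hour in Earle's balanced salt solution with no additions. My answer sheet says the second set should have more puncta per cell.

Yes, keep that answer. The prediction would reverse if you inhibited the kinase with Torin1 or rapamycin. Those drugs hold mTORC1 on lysosomes, possibly crowding out SPG15, whose puncta drop below the fed level. Your second set receives only salt solution, so the cells are starved and mTORC1 is released. The usual increase in SPG15 recruitment is what you should expect. Have the students apply the same threshold to both sets, count every cell, and divide the starved mean by the fed mean. The ratio should exceed one.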